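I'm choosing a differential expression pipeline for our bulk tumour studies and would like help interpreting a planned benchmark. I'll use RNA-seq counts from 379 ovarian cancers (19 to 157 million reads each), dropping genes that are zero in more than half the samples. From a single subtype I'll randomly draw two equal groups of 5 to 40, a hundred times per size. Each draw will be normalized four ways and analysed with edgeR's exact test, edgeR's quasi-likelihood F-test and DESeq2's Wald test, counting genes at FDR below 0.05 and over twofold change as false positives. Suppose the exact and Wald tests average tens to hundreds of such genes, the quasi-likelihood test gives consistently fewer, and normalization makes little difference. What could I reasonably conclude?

Let's start with what the random split gives us. Both groups come from the same population, so there is no systematic difference to discover. Individual draws will differ in purity, copy number and a few extreme tumours, but that is the sampling variation a test should accommodate. We can fairly count the calls as false positives.

Now we ask why the methods would differ. The exact and Wald tests treat estimated dispersions as known, whereas the quasi-likelihood F-test allows for uncertainty in gene-level variability. With heterogeneous tumours, we would expect it to be more cautious. Normalization mostly rescales whole samples, so it does little about gene-specific outliers.

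Could sequencing depth be driving this? Our libraries span about eightfold, but depth is randomized between groups and accounted for in the models, and every test sees the same draws. For a gene averaging 100 counts, counting noise is about 10%, against biological variation of roughly 40% or more between tumours. Even at 19 million reads, biology dominates for reasonably expressed genes. We would need much shallower libraries to change that broadly, so depth might shift the totals but is unlikely to reverse the ranking in ordinary bulk studies.

We should also remember that a test can win here simply by calling little, since this benchmark does not measure power. Nor does fewer necessarily mean calibrated. Under a complete null, 5% FDR control means that at most about five of our hundred draws should yield any calls, so we should tabulate that fraction, ideally before the twofold filter.

We can reasonably conclude that the quasi-likelihood test gives the fewest false positives of the three in tumours like these at these group sizes, and that the test matters more than the choice among these normalizations. That makes it a sensible default with standard TMM normalization. Adding known fold changes to the same draws would tell us what it costs in sensitivity.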